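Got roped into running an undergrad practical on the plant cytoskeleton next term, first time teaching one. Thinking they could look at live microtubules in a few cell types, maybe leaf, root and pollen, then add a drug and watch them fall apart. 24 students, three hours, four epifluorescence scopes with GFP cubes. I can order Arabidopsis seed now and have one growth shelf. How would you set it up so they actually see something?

I'd use hypocotyls and cotyledons of 35S GFP-MBD seedlings, whose bright microtubules suit epifluorescence. Order GFP-TUB6 too as a backup, from ABRC or NASC. Make roots optional because they're often hazier, and skip pollen, where 35S barely works.

1. Order now and bulk the seed, which takes eight to ten weeks. Rehearse on the teaching scopes to choose your line.
2. Sow about 150 sterilised seeds on half-strength MS agar, chill for two days and grow vertically for five. Wrap half the plates in foil after six hours of light and use those at three to four days, for hypocotyls with little chlorophyll.
3. Run eight groups of three, two per scope, alternating 15-minute turns. Allow 30 minutes for the introduction, an hour for untreated cells, an hour for the drug and 30 minutes for discussion.
4. Mount in water with tape spacers, and focus on the outer epidermal surface at 40x or 63x, ideally with oil. Close the shutter between looks.
5. Have students soak seedlings in 20 micromolar oryzalin for 30 to 60 minutes, alongside a matched DMSO control. Comparing these is more reliable than following one cell, where bleaching mimics disassembly. MBD can stabilise microtubules, so check the timing in rehearsal.

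Keep pretreated seedlings and a recorded time-lapse ready for anyone whose slide fails.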